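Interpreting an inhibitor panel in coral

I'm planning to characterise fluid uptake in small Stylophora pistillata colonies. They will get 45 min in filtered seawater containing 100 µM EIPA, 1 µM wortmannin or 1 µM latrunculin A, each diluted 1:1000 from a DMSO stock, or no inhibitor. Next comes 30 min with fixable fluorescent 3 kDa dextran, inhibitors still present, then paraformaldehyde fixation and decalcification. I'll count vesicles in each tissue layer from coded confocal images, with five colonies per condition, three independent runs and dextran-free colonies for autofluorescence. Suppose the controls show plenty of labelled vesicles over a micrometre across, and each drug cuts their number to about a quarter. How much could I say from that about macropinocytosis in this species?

I start with what is being counted. Dextran marks engulfed fluid, and vesicles over a micrometre across are far larger than clathrin-coated or caveolar carriers. Small carriers can feed large endosomes, so size alone isn't decisive, but the drugs test three different requirements of macropinocytosis: sodium/proton exchange, PI3-kinase and actin polymerisation.

I wonder whether DMSO could explain their shared effect, since the controls apparently lack it. The dilution gives 0.1% for 75 minutes, though, and appreciable membrane disturbance generally takes concentrations at least ten times higher. To change my reading, that trace would have to remove most of a 75% share of the vesicles, which is implausible. I'd add 0.1% DMSO to the controls, expecting little difference.

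I also consider imperfect specificity. EIPA alters intracellular pH, and wortmannin and latrunculin also inhibit phagocytosis. But soluble dextran in filtered seawater offers little to phagocytose, and three unrelated side effects are a less likely explanation than inhibition of the one process that fits both the vesicle size and the drug profile.

I would conclude that this is good pharmacological and morphological evidence that Stylophora pistillata takes up fluid by macropinocytosis, and that this route produces most of the large labelled vesicles in the layers showing the reduction. I wouldn't translate that into 75% of total fluid uptake, because counts ignore volume and unresolved small vesicles, and the remaining quarter could reflect either incomplete inhibition or another route.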